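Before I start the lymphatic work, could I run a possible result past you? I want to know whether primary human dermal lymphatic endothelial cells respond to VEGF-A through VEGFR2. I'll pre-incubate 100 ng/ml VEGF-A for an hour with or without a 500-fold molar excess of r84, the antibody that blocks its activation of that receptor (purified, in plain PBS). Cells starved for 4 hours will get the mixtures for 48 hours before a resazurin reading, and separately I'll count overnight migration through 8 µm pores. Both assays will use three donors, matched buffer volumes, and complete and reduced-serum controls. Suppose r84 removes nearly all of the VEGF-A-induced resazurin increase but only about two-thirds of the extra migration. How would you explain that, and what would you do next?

I'd start with how much antibody this is. VEGF-A dimer at 100 ng/ml is roughly 2.5 nM, so r84 would be about 1.25 µM, or 0.2 mg/ml. Could that impair the cells nonspecifically? It would have to erase almost exactly the induced resazurin signal while leaving some induced migration. That seems unlikely for purified IgG in preservative-free PBS, at a concentration far below that in plasma. Binding VEGF-A is its intended action, and unrelated IgG should not do that appreciably.

Next I wonder whether the remaining migration really implies another receptor. r84 leaves VEGFR1 binding intact, so that is possible, although lymphatic endothelial cells generally express little VEGFR1. But neutralization always leaves some free ligand. With an illustrative dissociation constant of 1 nM, only around 0.1% would be free, which is probably too little to explain a third of the response, though migration can respond to lower concentrations than growth. I also wouldn't expect equal percentage inhibition from a 48-hour metabolic reading and an overnight count of moving cells.

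I'd conclude that these cells respond to VEGF-A mainly through VEGFR2, which accounts for nearly all the gain in viable cell signal and most of the migration. The remainder could be residual VEGFR2 signaling or a smaller independent contribution. Next I'd titrate r84 in the migration assay, with matched control IgG and r84 alone, and check VEGFR2 phosphorylation. If migration plateaus above baseline despite abolished phosphorylation, I'd confirm with VEGFR2 knockdown, then test VEGFR1 blockade and compare an antibody that blocks VEGF-A binding to both receptors.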